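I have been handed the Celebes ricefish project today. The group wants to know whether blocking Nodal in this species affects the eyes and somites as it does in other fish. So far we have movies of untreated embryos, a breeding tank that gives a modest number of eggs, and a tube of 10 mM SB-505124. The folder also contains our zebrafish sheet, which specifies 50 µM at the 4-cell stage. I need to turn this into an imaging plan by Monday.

My instinct is to dose early so that no signaling escapes. But this fish is a relative of medaka, and medaka reportedly disintegrate if they get this compound before they are blastulae. Given only 7.5 µM as blastulae, they stay whole, lose somites, develop severe central nervous system defects and are often cyclopic.

I can't assume my species behaves the same way. The medaka evidence is slim, and the breakdown is unexplained. Still, if I started a whole dose series during cleavage, I might lose everything and wrongly decide that the drug is unusable. I need to vary timing too.

First, I'll use our untreated movies to find when the blastula forms. Medaka get there in 6–8 hours at 28 °C, but I shouldn't borrow their clock. Stickleback at 16 °C are dosed at around 20 hours, with 15 µM.

Next, I'll separate eggs with forceps, keep their chorions, and put them in 24-well plates in their usual medium at their usual temperature.

I'll then cross three starts (cleavage, early blastula and late blastula) with 3.75, 7.5 and 15 µM, staging each egg by eye. Gastrulation would be too late to get ahead of Nodal. Multiplying final volume by target concentration and dividing by stock concentration gives 0.375, 0.75 and 1.5 µL per mL. I'll mix larger batches for accurate pipetting, equalize the solvent, and include solvent-only siblings at each start. The drug stays in.

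I'll film every 5 minutes through late segmentation, since defects may be hard to see sooner. Each condition gets two scores: how many embryos remain whole, and how many of those have the defects.

Finally, I'll choose a start that preserves survival and the lowest dose that works consistently. If survivors look nearly normal, I'll hold that start and change the concentration.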